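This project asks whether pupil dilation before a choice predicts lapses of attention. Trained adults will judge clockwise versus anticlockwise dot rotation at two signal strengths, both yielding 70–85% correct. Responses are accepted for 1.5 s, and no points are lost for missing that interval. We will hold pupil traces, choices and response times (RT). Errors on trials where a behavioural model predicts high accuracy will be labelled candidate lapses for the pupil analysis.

Labels will depend on accuracy expected at the moment of response. Even a cost-free time limit can progressively reduce the evidence people demand. We therefore anticipate almost no omissions and both strengths converging gradually on chance at 1.5 s. A truncated fixed-bound model would remain too optimistic and could label ordinary late guesses as lapses.

As support across laboratories is inconsistent, we will verify this before labelling. For each person and strength, we will record omissions and estimate logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), with b1 ≥ 0 and a set by least-squares grid search. We will report deadline accuracy with its group confidence interval, inspect RT tails for smoothness, and check that fixed-bound simulations do not spuriously yield chance.

We will then compare variable-drift models with and without a shared, increasing urgency signal of estimated offset and shape. Selection will consider omissions and late accuracy as well as BIC. The selected model will supply the labels. We will not presuppose a chance endpoint for participants who often miss the window.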